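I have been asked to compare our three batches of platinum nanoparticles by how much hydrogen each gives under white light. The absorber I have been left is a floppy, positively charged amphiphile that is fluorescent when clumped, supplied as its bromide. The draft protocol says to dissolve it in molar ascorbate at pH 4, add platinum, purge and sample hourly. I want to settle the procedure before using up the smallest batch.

All three batches could look dead if my absorber stays dissolved. Concentrated ascorbate can keep it in solution despite the ionic strength, and bromide assembles such dyes poorly. I need a charge-diffuse partner, and iodide is compatible with hydrogen evolution on platinum.

I will add sodium iodide stepwise in the real donor until emission plateaus, perhaps near 25 mM, and verify particles by microscopy. Every vial gets that dose quickly, unheated, apart from a water control. Annealing might lose about nine-tenths of the activity, although that estimate covers one dye family and needs a heated vial to check.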